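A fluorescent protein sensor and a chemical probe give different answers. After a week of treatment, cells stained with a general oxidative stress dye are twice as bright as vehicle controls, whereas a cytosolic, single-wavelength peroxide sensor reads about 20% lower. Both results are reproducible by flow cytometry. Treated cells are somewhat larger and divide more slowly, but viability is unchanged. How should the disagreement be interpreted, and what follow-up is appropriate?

Most likely, neither change yet demonstrates altered peroxide. Both readouts are intensities: larger cells hold more dye, while a week of treatment can change sensor expression. General dyes also respond to iron, peroxidase activity and efflux, so the two need not agree.

I would follow up in this order:

1. Reanalyse the existing data in matched scatter gates, using live singlets. If the dye difference shrinks, size contributes, although a modest increase is unlikely to explain a full doubling.
2. Run unstained, sensor-free cells from both conditions, since enlarged, slowly dividing cells often become more autofluorescent. Include an oxidation-insensitive dye analogue to check loading and retention.
3. Drive the sensor to its limits with DTT and saturating peroxide in each condition. If both limits are also 20% lower, suspect abundance or pH. A redox-dead sensor and a pH indicator will help separate those. Prolonged redox stress might also disable the sensor itself, so if it responds poorly only in treated cells, use an independent damage marker such as 4-hydroxynonenal at one week.
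4. Repeat with a ratiometric, pH-resistant sensor such as HyPer7 in both cytosol and mitochondria, sampling at a few hours, one day and one week.

If both changes survive these controls, the cells may have strengthened their cytosolic peroxide removal while oxidation rises elsewhere. Peroxiredoxin 2 and 3 dimer blots, with thiols blocked before lysis, would test that independently. Until then, avoid reporting the dye result as increased oxidative stress.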